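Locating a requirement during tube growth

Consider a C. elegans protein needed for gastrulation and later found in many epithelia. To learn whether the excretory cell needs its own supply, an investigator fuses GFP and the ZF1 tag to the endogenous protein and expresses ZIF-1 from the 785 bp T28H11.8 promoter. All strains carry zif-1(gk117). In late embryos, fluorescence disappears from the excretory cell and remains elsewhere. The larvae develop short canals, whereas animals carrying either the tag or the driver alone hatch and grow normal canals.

The straightforward interpretation is that canal extension requires the protein within the excretory cell. Here that interpretation is correct.

Two circumstances can undermine such experiments. First, the pgp-12 and glt-3 promoters, although described as excretory-specific, are also active in other embryonic tissues. Rescue or depletion with either cannot by itself assign a hatching phenotype to one cell. That extra expression is known only qualitatively, so its importance must be checked for each construct. Second, endogenous ZIF-1 degrades ZF1-tagged proteins in early somatic cells, which can cause defects without any driver.

Neither circumstance applies. The investigator used T28H11.8, saw loss only in the intended cell, and worked in a viable background lacking endogenous ZIF-1 activity. The analysis can therefore proceed routinely with the existing strains.

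1. Measure canal length relative to body length in depleted animals and both control groups. Match their stages, since canals continue growing after hatching.
2. Report hatching and canal measurements for the tag-only animals. These show that the fusion protein supports development.
3. Report the same measurements for the driver-only animals. These show that supplying ZIF-1 does not itself damage the canals.
4. Present the embryo images with the target cell and its neighbors in the same field, documenting where and when the protein disappears.
5. If the severity of the defect matters, place the tagged allele over a null, keeping the driver and background unchanged. A stronger phenotype suggests that depletion was incomplete.
6. Conclude that the protein is required cell-autonomously for canal extension.

The conclusion covers the period after the driver turns on. T28H11.8 expression begins several hours after the cell is born, so any remaining lumen does not show that the protein is dispensable for lumen initiation. This limit does not weaken the finding about extension.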